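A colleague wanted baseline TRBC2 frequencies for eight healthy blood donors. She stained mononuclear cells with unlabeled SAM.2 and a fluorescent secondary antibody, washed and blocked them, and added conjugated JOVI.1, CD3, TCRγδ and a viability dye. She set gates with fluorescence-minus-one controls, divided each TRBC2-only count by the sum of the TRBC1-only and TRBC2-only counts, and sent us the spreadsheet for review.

Nearly every healthy αβ T cell that lacks TRBC1 carries TRBC2, so her double-negative quadrant should be almost empty. She needs to inspect it first. Indirect SAM.2 staining can leave many true positives there, to a degree that varies by donor. Her controls only locate background, and her ratio discards missed cells, so it would still read low.

Within live, single CD3+TCRγδ− lymphocytes, she should compare the TRBC2+ and TRBC1-negative percentages, keeping double negatives in the denominator. Distinct clusters, no more than about 3% double negatives and agreement within a few points would support direct counting. Experience with SAM.2 differs among laboratories, so her own plots must decide.

If the stain fails, I recommend repeating the dual stain with another reagent, such as JX1.1, and validating that. Failing this, she may report the TRBC1-negative percentage as inferred TRBC2, provided JOVI.1 gives two clean peaks. That shortcut should not follow her into patient work, where tumors can lack both chains and even nonmalignant samples can show misleading TRBC1-dim subsets.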